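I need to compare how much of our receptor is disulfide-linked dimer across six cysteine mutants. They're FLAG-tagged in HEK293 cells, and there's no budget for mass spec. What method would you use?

I'd use non-reducing SDS-PAGE and an anti-FLAG western, blocking free cysteines with N-ethylmaleimide (NEM) before lysis. Blocking matters because unpaired cysteines can form new disulfides in the lysate.

Transfect wild type, the six mutants and empty vector in parallel, using modest DNA amounts, around 0.5 µg per well of a six-well plate. After 24 to 48 hours, rinse and incubate for ten minutes in cold PBS with 20 mM fresh NEM. Lyse in 50 mM HEPES pH 7.2, 150 mM NaCl and 1% Triton with protease inhibitors and 20 mM NEM.

Split each cleared lysate into sample buffer with and without 100 mM DTT. Heat at 70 °C for ten minutes, or 37 °C for thirty if it's a multipass receptor prone to aggregation. Load 10 to 20 µg on a 4–12% gel, or 3–8% Tris-acetate for a very large dimer. Leave a couple of lanes between reduced and non-reduced samples because DTT diffuses sideways, and use wet transfer to help recover the dimer.

Calculate dimer divided by dimer plus monomer within each lane, across at least three independent transfections. Fluorescent detection is best, though unsaturated chemiluminescence works if a dilution series confirms linearity. The dimer should collapse with DTT. Treat the fractions as relative, since the two forms may transfer differently, and compare mutants at similar expression levels.

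If a lane's total signal falls well short of its reduced partner's despite good transfer, don't count the shortfall as dimer. Monomer may be hidden from the antibody until reduced, though that's unlikely with FLAG. Check with a diagonal gel: excise an unblotted non-reducing lane, reduce it (500 mM DTT, 65 °C, 15 minutes), run it into a second gel, then blot and compare the monomer-derived and dimer-derived spots.

Cysteine mutants often misfold and form disulfides while stuck in the ER. If you see smears or mostly immature receptor, label the surface with sulfo-NHS-LC-biotin, pull down with streptavidin and blot that fraction. If the upper band could be your receptor linked to another protein, coexpress an HA-tagged version, immunoprecipitate FLAG after denaturing without reductant, and look for HA at the dimer position.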